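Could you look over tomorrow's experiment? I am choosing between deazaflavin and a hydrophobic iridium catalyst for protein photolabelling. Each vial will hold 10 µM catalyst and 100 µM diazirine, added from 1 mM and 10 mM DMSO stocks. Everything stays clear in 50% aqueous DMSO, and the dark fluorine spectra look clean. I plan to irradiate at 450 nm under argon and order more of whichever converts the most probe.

Move the deazaflavin into buffer before you order anything. In your mixture, light will drive it to convert DMSO into dimethyl sulfone, accelerating its own destruction, so it could lose just because you accommodated the iridium. Add 10 µL each of your deazaflavin and diazirine stocks to 980 µL of phosphate-buffered saline. It tolerates the resulting 2% DMSO. Leave the iridium in your present solvent, and compare them at 1, 2, 5 and 15 minutes. If possible, swap the media too, and favour the results from whichever resembles your labelling conditions.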